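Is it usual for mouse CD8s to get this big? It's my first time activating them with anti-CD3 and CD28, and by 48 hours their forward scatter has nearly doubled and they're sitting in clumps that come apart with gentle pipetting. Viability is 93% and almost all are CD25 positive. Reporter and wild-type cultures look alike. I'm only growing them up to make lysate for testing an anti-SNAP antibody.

Yes, that's just what well-activated mouse CD8s look like at 48 hours. They grow into large blasts before dividing rapidly, and they cluster because activation makes them stickier. With 93% viability and nearly all cells CD25 positive, your cultures are doing well.

You can harvest now if you have enough, as one to two million cells per genotype will cover several lanes. For a larger stock of lysate:

1. Move them off the stimulation into fresh complete RPMI with 50 µM beta-mercaptoethanol and about 50 to 100 U/ml IL-2.
2. Split daily to around 0.5 million cells per ml, since they exhaust medium quickly, and harvest on day four or five.
3. Remove any beads and wash twice in cold PBS to clear serum protein.
4. Lyse in RIPA with protease inhibitors, using about 100 µl per five million cells, for 20 minutes on ice. Spin, and freeze the supernatant in aliquots.
5. Load about 20 µg of reporter and wild-type lysate side by side. Look for a reporter-only band at roughly 20 kDa plus the size of any fusion partner.

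If you see bands near 25 or 50 kDa in both lanes, they may be leftover activating antibody picked up by your secondary, which a secondary-only blot will reveal.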